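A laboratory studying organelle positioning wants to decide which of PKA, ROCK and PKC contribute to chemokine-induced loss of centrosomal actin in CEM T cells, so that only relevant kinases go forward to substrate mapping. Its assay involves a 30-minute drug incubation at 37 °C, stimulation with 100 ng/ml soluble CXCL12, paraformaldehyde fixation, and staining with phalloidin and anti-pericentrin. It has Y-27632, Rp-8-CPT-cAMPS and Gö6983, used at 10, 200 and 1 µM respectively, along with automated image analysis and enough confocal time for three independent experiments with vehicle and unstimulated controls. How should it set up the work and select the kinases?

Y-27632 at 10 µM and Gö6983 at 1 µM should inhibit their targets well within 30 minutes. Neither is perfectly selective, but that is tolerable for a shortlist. A negative with Rp-8-CPT-cAMPS is harder to read, because its effectiveness depends on how much cAMP it faces. Suppose PKA really does drive the actin loss: what would happen on adding CXCL12? Quite possibly cAMP would rise, displace some antagonist and activate enough PKA to give the full response. That result would look identical to PKA playing no part. This is only a risk, but showing inhibition in resting cells would not settle it. Weaker stimulation should give the antagonist a fairer test.

Each of the three experiments should therefore cross vehicle and the three drugs with 0, about 25 and 100 ng/ml CXCL12, adjusting the lower dose so that vehicle cells still respond clearly. The readout is the fall in background-subtracted phalloidin around pericentrin relative to each drug's own baseline.

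Any kinase whose inhibitor reproducibly shrinks that fall at either dose should proceed to mapping, with both results reported. Without evidence that PKA stayed suppressed during stimulation, a negative should be recorded as unresolved.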